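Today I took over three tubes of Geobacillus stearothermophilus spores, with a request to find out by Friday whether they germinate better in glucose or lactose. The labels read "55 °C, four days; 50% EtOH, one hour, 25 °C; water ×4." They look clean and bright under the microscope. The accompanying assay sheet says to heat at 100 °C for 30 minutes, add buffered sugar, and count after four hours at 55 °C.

The ethanol on those labels means that these spores are already activated. Heating would have worked on a stock cleaned only with water. Here it would probably leave no more than 5% germinating in either sugar, despite the four washes, and I would have nothing to compare.

I'm crossing out the 100 °C step. Aliquots will go straight into glucose, lactose or plain buffer at 55 °C. This behaviour is documented for only a few strains, so I'll boil one spare aliquot as a check and keep the rest unheated.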